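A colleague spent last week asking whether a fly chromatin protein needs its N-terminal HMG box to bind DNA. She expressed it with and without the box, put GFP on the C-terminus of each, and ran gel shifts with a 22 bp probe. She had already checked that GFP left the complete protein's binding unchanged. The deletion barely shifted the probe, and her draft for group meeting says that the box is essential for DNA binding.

The gels support a narrower statement: removing the box impairs this C-terminal fusion on this probe, and interference from GFP remains possible.

Her control is the weak link. With the box present, the protein may bind well even if GFP blocks another DNA contact. After the deletion, that contact could be all it has left. The same GFP would then be harmless in one lane and crippling in the next, and no test of the complete protein would reveal it.

The most valuable addition is therefore an untagged pair. She should scan the entire sequence, including both ends, for likely DNA-binding residues and place a cleavable tag clear of them. After cutting, she should separate each protein from the protease, the released tag and anything uncut. If that proves unworkable, she needs both proteins tagged at the N-terminus as well as at the C-terminus.

Next comes the probe. A short one may leave no room for several contacts, and its dye may interfere, so the proteins could rank differently on longer DNA. She should titrate the old and new pairs against 20, 40 and 60 bp labelled duplexes at roughly 1 nM, with matched GC content and one buffer.

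For every pair and length, she should divide the deletion's KD by the complete protein's KD. Dividing the tagged ratio by the untagged ratio then isolates the tag's influence. Any departure from one that exceeds replicate error means GFP changes the apparent effect of the deletion, and the untagged answer should be preferred.

She should also compare oligomeric states, in case the deletion disrupts self-association. Any follow-up in fly cells needs both GFP placements or antibody detection of untagged proteins, even when expression and localization match.

Her conclusion may survive, since little is known about how common this artefact is. She can keep "essential" if binding is lost across tagging arrangements and lengths. If it only weakens, she should write "contributes".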